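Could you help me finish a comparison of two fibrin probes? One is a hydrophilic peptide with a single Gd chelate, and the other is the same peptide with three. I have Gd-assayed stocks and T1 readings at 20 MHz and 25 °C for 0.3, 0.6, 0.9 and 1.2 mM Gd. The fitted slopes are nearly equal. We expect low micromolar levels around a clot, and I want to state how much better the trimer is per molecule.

Hold off on calling it threefold. A monomer that matches its multimer per Gd may be self-associating, which slows tumbling and can roughly double r1 between tens of micromolar and a few millimolar. Your fourfold range could hide that within a convincing line.

1. Above all, widen the range. Make both probes at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, if they dissolve.
2. Prepare several blanks and repeat the lowest two levels, since a small background error can fake a trend.
3. Work out r1 = [1/T1(sample) − 1/T1(buffer)]/c for each sample, with T1 in seconds and c in mM Gd. Plot these against log c with error bars.
4. Keep the fitted slope wherever that plot is flat. Otherwise, report the curve and take the dilute plateau, or the lowest reliable value as a probable upper bound.
5. Divide three times the trimer's dilute r1 by the monomer's, stating the concentrations.

This behavior has been inferred from relaxation data on few peptides, so yours may be flat. Either way, fibrin-bound relaxivity needs its own measurement.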